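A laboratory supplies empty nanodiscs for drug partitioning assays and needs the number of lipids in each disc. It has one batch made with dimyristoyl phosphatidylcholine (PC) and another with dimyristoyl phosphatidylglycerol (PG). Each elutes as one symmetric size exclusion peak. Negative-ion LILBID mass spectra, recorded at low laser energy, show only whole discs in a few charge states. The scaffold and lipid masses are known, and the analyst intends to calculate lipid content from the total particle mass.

The right calculation depends on which particle reaches the detector. When a strong laser pulse breaks a disc, each scaffold monomer keeps only some of the lipids. That remainder reflects retention during disruption. Dioleoyl PC and PG are retained about equally, while dimyristoyl PG is retained considerably less than its PC counterpart. Such fragments cannot tell you how full the original disc was.

Here the spectra contain only whole discs. No breakup into monomers has intervened, so the analyst's ordinary mass balance applies.

First, establish the mass scale. An ion of mass M carrying z charges appears at x = M/z, neglecting the tiny mass of the protons removed. Singly and doubly charged discs therefore appear near M and M/2. Assign the charges from these ratios.

Second, subtract the baseline and find the centroid of a well-separated peak. With intensity I at each position x, the mean disc mass is M = z × Σ(Ix) / ΣI. The centroid is appropriate because the question concerns average content, whereas width reflects spread.

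Third, account for that mass. A standard disc has two scaffold proteins, each of mass S, and n lipids, each of mass L. Thus M = 2S + nL, which rearranges to n = (M − 2S) / L. Include any purification tag in S, and use the appropriate L for each batch. Each leaflet holds about n/2 lipids.

Fourth, estimate the uncertainty. An error δM in disc mass produces an error δM/L in the count. Residual water and buffer add mass, so they bias the answer slightly upward. Repeat the calculation for another charge state and for replicate spectra.

Finally, report n for each batch, with no correction for headgroup or chain retention. For an independent check, measure phospholipid by phosphate assay and divide its molar concentration by half the molar concentration of scaffold.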